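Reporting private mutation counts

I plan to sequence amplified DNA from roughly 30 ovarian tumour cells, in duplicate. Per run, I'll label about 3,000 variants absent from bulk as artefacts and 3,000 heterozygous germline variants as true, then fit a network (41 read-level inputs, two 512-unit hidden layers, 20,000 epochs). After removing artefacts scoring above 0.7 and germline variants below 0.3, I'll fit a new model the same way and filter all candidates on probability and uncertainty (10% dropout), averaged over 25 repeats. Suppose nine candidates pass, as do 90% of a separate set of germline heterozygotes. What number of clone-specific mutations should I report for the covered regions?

You shouldn't report a mutation count from this analysis yet. Nine candidates passed, but neither nine nor the sensitivity-corrected ten (9/0.9) is a sound estimate, and the true number could be much higher.

Real clone-specific mutations are absent from bulk, so those in your training set are labelled as artefacts. The method relies on the first network scoring them highly despite that label. Your network has roughly 285,000 parameters and sees just 6,000 examples 20,000 times, which is ample to memorise individual labels. Most mislabelled real mutations will probably score near zero, escape removal at 0.7, and be learned as artefacts again by the second model. Dropout of 10% is unlikely to prevent this, and averaging 25 repeats preserves a bias that they all share.

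The 90% germline pass rate doesn't measure this loss, because those variants were never presented to the network with the wrong label.

Retrain with far fewer epochs and early stopping, and score each candidate only with models that never trained on it. To measure sensitivity, put a small number of known germline heterozygotes into the artefact class and see how many the whole pipeline recovers. Then check the passing candidates against the duplicate run, and report the supported count for the covered regions alongside that recovery rate.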